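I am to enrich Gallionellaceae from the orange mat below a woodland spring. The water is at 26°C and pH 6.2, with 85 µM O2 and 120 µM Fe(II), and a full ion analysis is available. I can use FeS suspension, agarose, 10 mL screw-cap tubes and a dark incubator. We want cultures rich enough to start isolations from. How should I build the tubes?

With iron supplied from below and oxygen from above, a tube contains many habitats. Which one will the cells get? In any gradient, the conditions that count are those where the organisms accumulate, and organisms attached to something dense may have little say in that.

In liquid, mine will probably sink with their oxides. A flat plug would put them on FeS with almost no oxygen. Gel would hold them up, but its growth band offers only about 10–30 µM O2 and 5–7 µM Fe(II), far short of this spring. Either way I'd expect to start isolating from mostly other bacteria.

So I want liquid, with an FeS-free shelf to catch the oxides. I'll set 1.5 mL of 0.5% agarose as a base, then set 0.6 mL of FeS in 1.3% agarose against one side at 45°, leaving part of the base bare. Over that goes 4 mL of medium matched to the spring's Na, K, Mg, Ca, pH and alkalinity, with air above. Before inoculating, I'll follow sterile tubes for two weeks and try adjusting plug size or liquid depth until the shelf is near 85 µM O2 and 120 µM Fe(II).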